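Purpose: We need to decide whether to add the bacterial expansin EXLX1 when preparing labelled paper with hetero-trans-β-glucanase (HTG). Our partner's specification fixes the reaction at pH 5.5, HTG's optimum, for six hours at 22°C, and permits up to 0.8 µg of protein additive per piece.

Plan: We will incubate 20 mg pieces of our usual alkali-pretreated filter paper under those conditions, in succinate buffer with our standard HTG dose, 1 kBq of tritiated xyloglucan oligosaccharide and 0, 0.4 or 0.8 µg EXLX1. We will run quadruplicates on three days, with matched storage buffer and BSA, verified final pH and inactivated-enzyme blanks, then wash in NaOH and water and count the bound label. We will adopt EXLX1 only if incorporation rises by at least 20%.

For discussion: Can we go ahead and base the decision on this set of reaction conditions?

Our top dose of 0.8 µg EXLX1 on 20 mg of paper is only 40 parts per million by weight. That is probably well short of filling the cellulose surface, so a larger amount might help where this one does not. But our partner will not allow more, and a benefit at ten times the limit would not change our decision. Testing half and all of the allowance covers the useful range and should show if the gain has already levelled off or begun to fall.

The six hours deserve similar thought. If HTG has used most of the labelled oligosaccharide or lost activity by then, EXLX1 could speed the early reaction and leave the final count almost unchanged. That would mislead us in a study of rates, but we are making paper with a fixed incubation, and an early lead that disappears is worth nothing to us. Likewise, EXLX1 might work better at another pH, or on cellulose that alkali has not already opened up. Those possibilities limit what we can say about expansin in general, while leaving a negative result valid for our process.

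What could spoil the decision is a difference in counts that has some other cause. Added protein might protect HTG or keep it from sticking to surfaces, but the matched BSA accounts for that. The matched storage buffer and verified pH deal with anything carried in from the stock. Xyloglucan oligosaccharide might lodge in the paper without being joined to it, but the NaOH wash should remove it, and the inactivated-enzyme blanks will show what remains. With 1 kBq per piece, even a few percent incorporation gives ample counts, and quadruplicates on three days should resolve a 20% rise unless the pieces are unusually variable.

We cannot predict whether EXLX1 will pass, but we can be confident that this tests the choice we actually have. We should go ahead as planned and apply the 20% rule.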